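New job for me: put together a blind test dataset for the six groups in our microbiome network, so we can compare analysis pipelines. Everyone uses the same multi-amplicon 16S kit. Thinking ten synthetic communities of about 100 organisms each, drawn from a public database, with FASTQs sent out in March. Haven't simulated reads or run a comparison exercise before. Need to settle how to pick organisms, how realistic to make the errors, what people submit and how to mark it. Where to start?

Start with the marking scheme, because it determines everything else. I'd score precision and recall at genus and species level above 0.1% abundance, plus Bray-Curtis distance from the truth. Agree beforehand that organisms the kit cannot distinguish count as one group. Even with amplicons covering most of the gene, over half the entries in a large unclustered database can match another at every base you sequence.

Pick full-length sequences from one frozen database release, such as SILVA or GTDB. Make six communities resemble your network's habitats, with log-normal abundances. Use the other four for an even mix, close relatives, rare organisms and organisms withheld from the shared reference.

Extract amplicons with the kit's primers in silico. Uniqueness depends on the kit and database, so do this for the whole release, and define your marking groups as entries that match across all sequenced regions. Then simulate about 100,000 read pairs per sample with InSilicoSeq or ART in amplicon mode. Match read length, quality and regional imbalance to a real run, and add a few percent chimeras separately. Simulation misses much PCR bias, so include a sequenced mock community if that matters.

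Ask for a fixed table of sample, taxon and relative abundance, plus software versions and settings. Have everyone run both the shared reference and their usual one, which separates pipeline effects from database effects.

Before March, check that you can recover the truth from error-free reads, then circulate one practice sample. Strip source names from the FASTQ headers and shuffle the reads, since simulators often give away the answers.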